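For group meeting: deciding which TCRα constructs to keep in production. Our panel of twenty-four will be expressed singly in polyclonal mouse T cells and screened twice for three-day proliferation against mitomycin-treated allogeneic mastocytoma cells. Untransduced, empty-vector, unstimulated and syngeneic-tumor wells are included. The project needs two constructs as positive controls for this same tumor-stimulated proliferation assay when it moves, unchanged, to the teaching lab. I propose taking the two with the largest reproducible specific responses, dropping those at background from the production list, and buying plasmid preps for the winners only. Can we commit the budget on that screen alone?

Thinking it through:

The natural expectation is that constructs that win this screen twice will work again in the teaching lab, so let me consider how they could fail there.

Each introduced α chain pairs with many endogenous β chains, so you are selecting a mixed population of receptors, and a new mouse supplies a somewhat different repertoire. A response resting on a rare pairing could disappear. But a large response within three days more likely reflects many productive pairings, which should recur in the same strain. Reproducing it in your second screen further reduces that concern.

Could the apparent winners be artifacts? Polyclonal T cells already respond to allogeneic targets, but the untransduced and empty-vector wells measure that contribution. Autonomous growth or self-reactivity would show in the unstimulated and syngeneic wells. Better transduction might lift one construct above another with a better receptor, and picking the top two of twenty-four will probably overstate their effects a little. Neither matters much when all you need is a dependable signal well above background.

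The stronger objection is that proliferation need not predict killing or tumor rejection, so a chain at background here could be valuable in an animal. That would matter if you were choosing therapeutic receptors. You are choosing controls for the very assay used to select them, so the screen directly measures the property you are paying for.

Yes, I would commit the budget on that screen, and I am fairly confident about it. Provided two constructs clearly exceed the controls in both runs, order preps of those two and drop the background constructs from production.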